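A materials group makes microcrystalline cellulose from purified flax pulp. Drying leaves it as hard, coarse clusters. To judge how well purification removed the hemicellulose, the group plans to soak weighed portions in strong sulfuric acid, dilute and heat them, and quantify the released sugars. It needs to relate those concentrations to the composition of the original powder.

Let dry mass m contain a glucan fraction g, of which a fraction f is hydrolysed. Water addition converts this to mgf/0.90 of glucose, and a fraction R survives heating. With hydrolysate volume V and dilution factor D, the measured concentration is C = mgfR/(0.90VD). Hence gf = 0.90CVD/(mR). Mannan follows identically, while xylan takes 0.88.

Autoclaved sugar standards supply R but reveal nothing about f. The routine calculation assumes f = 1, which can fail for coarse agglomerates after an hour's swelling, even when crystallinity looks typical. The flax would then appear too rich in hemicellulose.

We must therefore push f towards one experimentally. Ball-mill, dry, and swell 5 mg in 50 µL of 72% acid for four hours at room temperature. Cautiously dilute with 1.45 mL of water and heat for an hour at 121 °C.

Four hours is unproven for flax, so also swell portions for one hour. Since g is fixed, increasing glucose means f increased, and stable xylose and mannose indicate little damage. Finally, sum the polymer fractions, investigate lignin and extractives, and report any remainder.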